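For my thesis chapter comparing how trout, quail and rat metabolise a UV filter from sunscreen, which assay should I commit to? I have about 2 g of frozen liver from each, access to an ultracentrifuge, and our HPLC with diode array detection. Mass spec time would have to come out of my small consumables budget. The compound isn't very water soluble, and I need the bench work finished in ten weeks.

I'd commit to substrate depletion in liver S9, measuring loss of parent by HPLC-DAD. Most organic UV filters absorb strongly, and S9 keeps both microsomal and cytosolic enzymes, which matters because phenolic filters such as oxybenzone are readily conjugated. OECD Test Guideline 319B for trout gives you a citable method to adapt.

Homogenise about 1 g of each liver in four volumes of cold buffer, spin at 9,000 to 13,000 g for 20 minutes, measure protein and store single-use aliquots at −80 °C. Start with 1 mg/mL protein in 100 mM phosphate, with 2 mM NADPH, 2 mM UDPGA, 0.1 mM PAPS and 25 µg/mL alamethicin. Run trout at its acclimation temperature, usually about 12 °C, and pH 7.8. Use pH 7.4 for rat at 37 °C and quail at about 41 °C.

Aim for 1 µM compound, keeping solvent below 1%, and first check that you can quantify a tenth of that after quenching. Use glass vials and subdued light, since adsorption and photoisomerisation can mimic metabolism. Take seven time points over an hour, or two hours for trout, stopping with two volumes of cold acetonitrile. Include heat-inactivated S9, a no-cofactor control to reveal ester hydrolysis, and 7-ethoxycoumarin to confirm that each preparation is active. Correct each species against its own controls, because background loss may differ between preparations even in glass and could pass for a species difference. Check recovery against the amount added in your pilots, including a buffer-only blank.

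Allow three weeks for the HPLC method and S9, two for pilots and three for triplicate runs on separate days, leaving two spare. Report intrinsic clearance per mg protein and per gram of liver. If each sample came from one animal, treat species differences as descriptive.

If turnover is too slow, make microsomes from the remaining tissue at 100,000 g for an hour, which concentrates P450s and UGTs but loses sulfation. If background loss rivals turnover, measure metabolite formation instead, using authentic standards. If sensitivity is the problem, extract and concentrate larger incubations. Save the mass spec money for one session identifying metabolites from 10 µM incubations.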